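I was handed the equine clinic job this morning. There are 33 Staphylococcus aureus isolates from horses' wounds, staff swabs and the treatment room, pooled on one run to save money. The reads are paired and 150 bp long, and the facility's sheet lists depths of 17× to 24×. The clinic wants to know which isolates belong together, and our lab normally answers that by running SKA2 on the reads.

I should first work out how often a real k-mer will be seen. Coverage is at most depth × (L−k+1)/L, so with k=31 my weakest sample gives 17 × 120/150, or under 14. The Q20 filter cuts that further, counts scatter around the mean, and each site has to survive in both isolates. Demanding the default five copies could cost me most SNPs in an alignment and merge unrelated cases.

So the count threshold has to come from these reads. I'll run `ska cov` on shallow and typical samples, inspect the fit, and favour the histogram's trough if the suggested cutoff looks conservative. I anticipate building with `--min-count 3`.

Next I'll check `ska nk` totals against roughly 2.8 million. Too few would suggest dropout, and too many would suggest errors or contamination.

I can't predict the exact pairwise loss in real data, so I'll compare distances and missing sites at 3, 4 and 5. If groupings remain unstable, I'll map reads or request more sequencing. My report will give depth and threshold, and allow for about 10% missed SNPs and an occasional false one.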